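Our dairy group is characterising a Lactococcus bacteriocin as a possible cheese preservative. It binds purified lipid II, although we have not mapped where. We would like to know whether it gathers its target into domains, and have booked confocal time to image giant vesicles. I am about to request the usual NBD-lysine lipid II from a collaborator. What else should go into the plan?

Change the request to lipid II with NBD at the far end of its undecaprenyl tail. Your bacteriocin may grip the pentapeptide, in which case a dye on the lysine could hide clustering entirely. Image DOPC vesicles containing about 0.4 mol% tail-labelled probe, with and without bacteriocin.

Ask for native lipid II too, and confirm assembly by atomic force microscopy on supported bilayers containing 1 mol%, with bilayers lacking it as controls. This check matters because experience with tail labelling is limited, and it could hinder a ligand that contacts the tail.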